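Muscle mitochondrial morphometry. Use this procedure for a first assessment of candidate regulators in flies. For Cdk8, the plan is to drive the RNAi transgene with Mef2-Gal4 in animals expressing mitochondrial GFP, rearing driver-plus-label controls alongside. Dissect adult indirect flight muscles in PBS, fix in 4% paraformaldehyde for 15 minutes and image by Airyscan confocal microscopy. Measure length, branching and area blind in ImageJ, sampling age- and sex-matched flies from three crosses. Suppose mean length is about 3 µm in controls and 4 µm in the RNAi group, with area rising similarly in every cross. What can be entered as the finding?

A change from 3 to 4 µm is an increase of about a third, well above Airyscan's resolution. Area rising in proportion fits longer mitochondria of roughly unchanged width.

One question is whether the hairpin acts through Cdk8, since an unintended target or the stock's genetic background would recur in every cross. Either would have to lengthen mitochondria by a third on its own to explain the result. That is possible, but both groups share the driver and label, recessive variants from the RNAi stock are largely masked in the progeny, and nothing given points to an unintended target affecting fission or fusion. Cdk8 depletion remains the likeliest cause, with the ordinary uncertainty of a single line that is acceptable in a first assessment.

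Measurement could also merge tightly packed neighbours into longer objects, particularly if GFP brightness differed. A modest threshold shift would move edges by roughly a tenth or two of a micrometre, so explaining a full micrometre would require frequent merging in just one group. With identical preparation there is little reason to expect that. Any dilution of Gal4 by the extra UAS transgene would tend to dim a UAS-driven label, making merging less likely.

The finding can be entered as follows: Mef2-Gal4-driven Cdk8 RNAi increased mean mitochondrial length in adult indirect flight muscle from about 3 to 4 µm, with a similar increase in area, consistently across three crosses relative to driver-plus-label controls. This identifies Cdk8 as a candidate regulator of mitochondrial morphology. No branching change can be entered from the figures given, and length alone does not distinguish reduced fission from increased fusion or growth. A non-overlapping hairpin or RNAi-resistant rescue is the natural confirmation when the candidate is taken forward.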